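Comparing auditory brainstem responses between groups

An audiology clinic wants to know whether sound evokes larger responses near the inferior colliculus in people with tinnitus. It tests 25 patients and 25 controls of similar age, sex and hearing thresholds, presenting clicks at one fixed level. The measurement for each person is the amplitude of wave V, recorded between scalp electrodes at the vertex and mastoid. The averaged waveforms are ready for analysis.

Before comparing amplitudes, consider whether the analyst had to choose which tissue supplied the signal. That choice matters in fMRI of the inferior colliculus, where a response may be the average of a few peak voxels inside an outline. Replacing hand-drawn outlines with a template can affect patients more than controls, so an imaging difference should be checked under both.

Here, the signal is a voltage recorded at standard electrode positions. There is no anatomical outline and no voxel selection, so the ordinary group comparison is appropriate.

Measure wave V from its peak to the following trough, with the scorer unaware of group. Apply the same filtering and artifact rejection to all recordings. If both ears were tested, average them so that each person contributes one value. Inspect the distributions, then compare the groups with Welch's t-test, or with a linear model if covariates were planned.

Report each group's mean and the difference with its 95% confidence interval. Interpret the result as a comparison of click-evoked wave V amplitude, remembering that an association with tinnitus does not establish its cause.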